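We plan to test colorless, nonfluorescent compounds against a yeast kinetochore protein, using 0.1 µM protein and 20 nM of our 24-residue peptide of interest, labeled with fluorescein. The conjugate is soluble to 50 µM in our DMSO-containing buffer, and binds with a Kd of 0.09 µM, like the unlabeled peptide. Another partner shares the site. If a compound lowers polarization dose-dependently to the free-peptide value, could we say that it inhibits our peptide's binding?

Yes, as an ordinary screening hit. Compound fluorescence is the first thing most people would suspect, but yours have none.

You are relying on a labeled substitute, and added bulk or greasiness can change a molecule's interactions. When a labeled peptide is insoluble or binds weakly, the assay loses signal or understates inhibitors, and a tighter competing partner makes a better tracer. Yours, though, dissolves far above its working concentration and retains its tight binding, which is exactly when direct labeling is appropriate.

Keep your tracer and concentrations, which give about half binding. Include the usual free-peptide and unlabeled-competitor wells, and fit the full competitive equilibrium to estimate each inhibition constant.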